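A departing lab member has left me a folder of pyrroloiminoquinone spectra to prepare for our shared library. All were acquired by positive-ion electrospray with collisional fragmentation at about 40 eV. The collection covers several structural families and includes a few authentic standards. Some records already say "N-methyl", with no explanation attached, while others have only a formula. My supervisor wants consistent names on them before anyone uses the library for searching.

What would justify keeping one of those names? If it came from a •CH₃ or CH₄ loss alone, I have to withdraw it. Members of this family with no methyl at all give both losses, probably by rearranging, and a mistaken library name would spread to every future match.

I will start with the authentic standards, which reveal the mass error and provide trustworthy references. Next I will sort the unknowns into families by fragmentation and compare each with its unmethylated parent. I want the formula and the core-bearing ions to gain CH₂ together, as when the tsitsikammamine ion near m/z 145.03 becomes 159.05. After allowing for bromine and other sources of carbon, that agreement supports "putative N-methyl", as does matching an N-methyl standard's spectrum. Records fitting a methyl-free parent become "putatively unmethylated".

The others must remain unassigned. That may include many discorhabdins, which have no established N-methyl marker, and putative 16,17-dehydro tsitsikammamines, which lack the usual ions. Since the markers come from a single instrument, I will first test them against standards of both kinds.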